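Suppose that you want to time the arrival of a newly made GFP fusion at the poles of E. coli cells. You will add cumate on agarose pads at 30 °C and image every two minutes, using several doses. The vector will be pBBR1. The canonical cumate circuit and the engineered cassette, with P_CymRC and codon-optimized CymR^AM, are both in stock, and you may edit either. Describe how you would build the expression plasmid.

Model answer. Timing from the addition of an inducer assumes that little product exists beforehand. That makes it risky to choose a control part simply because it is the improved model. Changes that make a regulator answer smaller signals can also loosen its hold when there is no signal.

With CymR^AM, more fusion would be made before the clock started. Old molecules already at the poles could be taken for new arrivals, making delivery appear too fast.

The extra leak comes from the repressor's two substitutions, S110G and A171V, which also narrow the useful dose range on pBBR1, even in E. coli. I would therefore take the engineered cassette, leave P_CymRC and the codon optimization alone, and restore both Ser110 and Ala171. This hybrid leaks less than either stock circuit. Before filming, I would titrate from a few micromolar to about 200 µM cumate, and compare solvent-only samples of all three circuits on the same backbone by western blot, because faint GFP fluorescence can conceal leak.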